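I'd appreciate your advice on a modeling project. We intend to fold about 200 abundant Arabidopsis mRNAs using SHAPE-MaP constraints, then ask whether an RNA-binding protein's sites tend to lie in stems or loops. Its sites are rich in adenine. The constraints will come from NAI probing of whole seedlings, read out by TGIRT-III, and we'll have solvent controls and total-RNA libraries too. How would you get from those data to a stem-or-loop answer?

In seedling mRNA data made with NAI and TGIRT-III, adenine's mutation rate increases less than that of any other base, although adenine usually gives strong SHAPE signals. The evidence is limited, and whether this distorts structure models is unresolved. Still, folding software treats low reactivity as support for pairing, so a default run could place your sites in stems because of their sequence. I would work in this order.

1. Restrict the analysis to well-covered nucleotides. A minimum of 1,000 reads is suitable.

2. Ahead of normalization, draw cumulative mutation-rate distributions for the four bases in both probed and control libraries. If adenine gains as much as the rest, use your standard constraints.

3. If it gains less, use your total-RNA libraries to compare bases at ribosomal positions known to be unpaired and exposed. This is the decisive check. An ordinary adenine response suggests that the mRNA adenines really are paired or shielded, and you should preserve that signal. A weak response implicates the assay, though it can't tell you whether NAI or the enzyme is responsible.

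4. If the assay is implicated, see whether adenine still discriminates between known paired and unpaired positions. If so, try giving each base its own normalization. If not, try folding with no constraints on adenines. Neither is a proven fix, so adopt a change only if it recovers a known structure better.

5. Compare 50-nucleotide windows around the binding sites with other windows from the same transcripts. Then repeat with adenines removed, since window averages remain sensitive to composition.

Bear in mind that the bound protein could itself quiet an unpaired site, so even real protection need not mean a stem.

Report a preference for stems only if the models and the surrounding non-adenine reactivities agree. If it rests solely on silent adenines, leave those sites unclassified.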